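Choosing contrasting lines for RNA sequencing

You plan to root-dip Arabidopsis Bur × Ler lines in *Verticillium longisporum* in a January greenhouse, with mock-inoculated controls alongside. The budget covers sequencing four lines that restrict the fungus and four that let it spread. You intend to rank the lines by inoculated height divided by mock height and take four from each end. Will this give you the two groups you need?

This cross, grown in winter, is where a height ranking can point the wrong way. Its more colonised families tend to be less stunted, so your tall "resistant" group could carry more fungus. The tendency is weak, so reversing the ranking will not rescue it.

Likely cause: Slow-developing families are both less colonised and more stunted, which probably connects the two traits even though they map to different loci.

Fix: Grow about 30 inoculated and 15 mock plants per line. When the first siliques mature, place shoot tips on agar and record the percentage giving fungal outgrowth. Separately record relative height and days to maturity in the mocks.

Check: Correlate relative height with colonisation, then bootstrap their partial correlation, adjusting for maturity. If the association vanishes, compare lines within maturity groups, keeping the unadjusted ranking too, since adjustment can hide resistance linked to development genes. If it remains, look for linkage or another shared cause.

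Unless stunting rises strongly with colonisation in your January plants, choose all eight lines from the plating results.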